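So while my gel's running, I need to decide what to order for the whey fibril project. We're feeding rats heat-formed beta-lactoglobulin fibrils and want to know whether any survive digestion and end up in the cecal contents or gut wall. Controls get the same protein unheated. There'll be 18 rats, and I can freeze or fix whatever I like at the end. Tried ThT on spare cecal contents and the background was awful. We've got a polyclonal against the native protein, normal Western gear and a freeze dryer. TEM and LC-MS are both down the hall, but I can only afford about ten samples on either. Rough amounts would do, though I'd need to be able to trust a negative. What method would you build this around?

I'd build it around a filter trap immunoassay, with LC-MS as confirmation. Order 0.2 µm cellulose acetate, sarkosyl, DNase and protease inhibitors, and borrow a vacuum dot blot manifold. The membrane retains aggregates while soluble protein washes through, so you can screen all 18 rats cheaply.

Pilot it first. Fibrils made by heating at pH 2 consist largely of peptide fragments, which your polyclonal may miss. Test intact and pepsin/pancreatin-digested fibrils against unheated protein, and check that they stay trapped after 1% sarkosyl. Then spike a dilution series into blank cecal contents and gut homogenate before extraction. That gives your negatives a detection limit, although very short fibrils may escape.

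If retention is poor, pellet at about 100,000 g for an hour and dot onto nitrocellulose. If the antibody fails, use LC-MS on washed pellets, pooled by group, as your main readout.

Collect about four to six hours after the last feed. Snap-freeze weighed contents and thoroughly rinsed wall, skipping freeze drying because it can alter fibrils. Fix some wall too, since staining sections helps distinguish uptake from surface material.

Spend the ten LC-MS runs on insoluble fractions from four fibril-fed pools, three control pools, a blank and two low spikes. Use TEM, ideally with immunogold, on the strongest positives and matched controls, because insoluble beta-lactoglobulin isn't necessarily still fibrillar.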